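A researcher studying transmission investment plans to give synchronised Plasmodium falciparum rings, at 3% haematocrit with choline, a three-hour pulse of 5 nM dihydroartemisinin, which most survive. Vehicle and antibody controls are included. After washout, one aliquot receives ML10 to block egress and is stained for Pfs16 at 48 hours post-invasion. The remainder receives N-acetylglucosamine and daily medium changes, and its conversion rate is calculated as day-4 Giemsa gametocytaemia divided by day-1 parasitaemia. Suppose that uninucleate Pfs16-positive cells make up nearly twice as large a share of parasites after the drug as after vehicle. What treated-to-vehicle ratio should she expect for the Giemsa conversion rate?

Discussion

Start with what each ratio counts. The Pfs16 measurement divides marker-positive cells by the parasites still recognisable at 48 hours. The Giemsa measurement divides cells that achieve gametocyte morphology by the parasites present on day 1. A doubling carries over only if it represents additional gametocytes that remain viable until day 4.

Next consider where additional gametocytes could originate. Choline keeps baseline commitment low, leaving room for induction. However, the usual route requires a committed schizont to release progeny that reinvade, and N-acetylglucosamine applied after washout suppresses that next generation. Extra gametocytes would have to arise by direct conversion of the treated rings, normally a minor route. Unequal multiplication cannot explain the staining result either, since ML10 prevents egress in both arms, and the antibody controls make simple background staining unlikely.

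Now follow the injured cells. Dihydroartemisinin can stall rings, and its consequences continue after washout. Cells counted on day 1 may subsequently shrink or disappear, enriching any less affected sexual cells without adding to their number. For illustration, five sexual cells among 100 parasites become about 7% if 25 asexual cells are lost, yet still give 5% against the original count. Because most parasites survive, this probably explains only part of the rise. The remainder could be stressed, arrested cells that have one nucleus and express Pfs16 but never develop further. Antibody controls cannot establish developmental competence, and genuine young gametocytes damaged by the pulse may also drop out before day 4. Neither group would enter the Giemsa numerator, although both would have entered its denominator.

She should therefore expect a treated-to-vehicle ratio of about 1, possibly somewhat lower. Confidence is moderate, because productive same-cycle induction remains possible, but carrying the full increase forward requires a minor pathway to double the viable yield in drug-injured cells. The early Pfs16 excess is more likely to have largely vanished by the time the smears are read.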